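Whatever we put into a living cell to watch a process can also push on that process. Cell biologists measure autophagy, the cell's recycling, by blocking its last step with bafilomycin. The drug also raises an early initiation signal, probably through reactive oxygen, so fed controls look partly starved and the starvation response can be understated.

Yeast geneticists follow prion aggregates with a tagged fragment of the prion protein. That tracer can erase a mutation's effect on aggregate size, possibly by attracting the chaperones that break aggregates up. In both fields, the controls have received the tool too. Now consider some flies.

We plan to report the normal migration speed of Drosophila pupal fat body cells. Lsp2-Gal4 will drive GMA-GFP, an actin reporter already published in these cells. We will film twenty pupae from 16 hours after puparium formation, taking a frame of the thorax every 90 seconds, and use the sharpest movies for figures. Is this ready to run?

Notice that every animal carries a label on the machinery whose output we want. Such a label can change that output, and no comparison within the experiment will reveal it. GMA-GFP is our drug or tracer, and the speed we call normal is our treated baseline.

The analogy cannot tell us which reporter is troublesome, so you have to know this part. GMA-GFP alters these cells' speed, apparently downwards, by an unknown mechanism. Utrophin-GFP slows them too, with conspicuous bundles and dense meshwork, but GMA-GFP gives no such warning. Neither sharp figures nor earlier publication will protect us.

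So change the plan to LifeAct-GFP, which does not significantly alter speed with this driver. Express nuclear mCherry with and without it, film about twenty pupae each for three hours, and track the nuclei. Estimate the speed bias with a confidence interval, using pupae as replicates, before calling any value normal.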